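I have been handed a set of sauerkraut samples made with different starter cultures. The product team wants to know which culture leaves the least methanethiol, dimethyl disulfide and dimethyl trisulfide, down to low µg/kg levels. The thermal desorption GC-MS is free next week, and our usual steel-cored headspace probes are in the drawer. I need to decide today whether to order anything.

I need different samplers. Even with carbon coatings, steel-cored probes can miss methanethiol and may inflate polysulfides, which would distort my ranking. I will hang a thin-film SPME device and one glass-jacketed PDMS stir bar above 3 g of unstirred sample in a sealed 20 mL vial, gaining both area and capacity. After 150 minutes at 40 °C, I will desorb them together. Experience elsewhere is mixed, so I will first spike sauerkraut with methanethiol alone, near 10 µg/kg, and check that it appears without raising the polysulfides.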